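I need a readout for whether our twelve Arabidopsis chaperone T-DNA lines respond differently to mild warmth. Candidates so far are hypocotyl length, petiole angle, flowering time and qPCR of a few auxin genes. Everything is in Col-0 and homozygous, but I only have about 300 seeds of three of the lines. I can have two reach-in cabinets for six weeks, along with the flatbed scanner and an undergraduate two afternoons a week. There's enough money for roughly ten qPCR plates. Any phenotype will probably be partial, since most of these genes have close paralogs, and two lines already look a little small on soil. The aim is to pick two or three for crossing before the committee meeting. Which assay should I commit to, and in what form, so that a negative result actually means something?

Commit to hypocotyl length at 20 versus 28 °C, repeated in four independent runs. It is cheap, scannable and has enough range to reveal partial defects. Flowering takes too long, petiole angle is noisier, and qPCR is best saved for the finalists.

1. Sow on half-strength MS with 1% agar and no sucrose, and stratify for three days. Use 20 to 25 seeds per line per temperature per run, which leaves at least 100 of your scarce stocks. Start bulking those now.
2. Spend week one piloting Col-0 and pif4. Grow plates vertically for four days at 20 °C in long days at about 100 µmol/m²/s, then shift half to 28 °C for four days. Keep the cool days, since seedlings warmed from germination can barely respond in long days this bright. Aim for at least a doubling in Col-0 and little response in pif4. If the response is weak, check plate temperature, then compare a few light levels and short days.
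3. Run the screen in overlapping batches during weeks two to four. Split each line across plates, put Col-0 on every plate, include pif4 in every run, and swap cabinet temperatures between runs.
4. Mark late germinators for exclusion, and have the undergraduate measure coded scans in Fiji.
5. Analyse log length for a genotype by temperature interaction, with run and plate as random effects, correcting for twelve comparisons. This compares fold responses, so your small lines aren't penalised just for being small.
6. Decide beforehand what matters, say a 20% reduction in fold response. A negative is meaningful when the controls worked and the confidence interval excludes that reduction. Otherwise it is inconclusive.

Use the last fortnight to retest the best lines, confirm loss of full-length transcript, and measure YUC8 and IAA19 about four hours after warming. If nothing stands out, try 24 to 25 °C, where a submaximal response may expose weak defects.

A clean negative still leaves redundancy open, so favour confirmed knockouts of coexpressed paralogs for crossing. Sow potential parents now so they flower in time.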